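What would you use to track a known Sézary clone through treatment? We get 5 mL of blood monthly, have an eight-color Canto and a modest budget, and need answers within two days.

I would use a single flow tube built around TRBC1 and TRBC2, which is inexpensive and gives same-day results.

1. Start with CD3, CD4, CD8, CD7, CD26, CD45, TRBC1 and TRBC2, since TRBC1 alone can give spurious dim subsets that mimic residual disease. TRBC2 stains can undercount, depending on the reagent and lab, so check that healthy CD4 cells give two distinct clusters with few double negatives. If needed, swap CD45 for viability or the clone's most distinctive marker, such as CD158k.
2. Record the baseline phenotype, including dim CD3 or CD4 and which TRBC chain is expressed, if either, and save a gating template.
3. Each month, stain 100 to 200 µL of EDTA blood within 24 hours, lyse and wash. Aim for 100,000 lymphocytes, where a 50-cell cluster represents 0.05%, although normal background may limit sensitivity.
4. Gate the abnormal population, then confirm TRBC restriction, since benign cells also lose CD7 and CD26. Look outside the gate for phenotype shifts.
5. Multiply the clone's fraction of lymphocytes by the same-day lymphocyte count and plot that over time. The usual blood categories are B0 below 250 cells/µL, B2 at 1,000 or more, and B1 in between.

Ask about treatment each time, particularly mogamulizumab, which makes CCR4 unreliable for gating. If the clone lacks surface CD3, both surface TRBC stains will be uninformative, so track its CD3-negative, CD4-positive phenotype.

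Freeze leftover cells, especially at baseline. TCR sequencing is slower and costlier, but it is the better choice for confirming deep remission or resolving an ambiguous result, and it needs that baseline to identify the clone.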